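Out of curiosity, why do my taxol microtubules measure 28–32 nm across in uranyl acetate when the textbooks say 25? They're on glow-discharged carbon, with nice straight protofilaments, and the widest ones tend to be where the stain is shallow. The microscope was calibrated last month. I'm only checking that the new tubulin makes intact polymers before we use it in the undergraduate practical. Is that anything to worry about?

No, that's normal for negatively stained microtubules. The textbook 25 nm describes a hydrated cylinder, whereas yours have stuck to carbon and dried, which flattens and widens them. Deep stain supports the tube better, so finding the widest ones in shallow stain is just what you'd expect. A completely flattened microtubule would be roughly 35–40 nm across, making 28–32 nm a modest squash.

Long tubes with parallel edges and straight protofilaments are the evidence you need, so go ahead and use the tubulin. For the practical, keep the polymers at room temperature with 10–20 µM taxol in every dilution buffer, since they can fall apart when diluted without it. Save an image showing both deep and shallow stain, too, as the width difference would make a good question for the students.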